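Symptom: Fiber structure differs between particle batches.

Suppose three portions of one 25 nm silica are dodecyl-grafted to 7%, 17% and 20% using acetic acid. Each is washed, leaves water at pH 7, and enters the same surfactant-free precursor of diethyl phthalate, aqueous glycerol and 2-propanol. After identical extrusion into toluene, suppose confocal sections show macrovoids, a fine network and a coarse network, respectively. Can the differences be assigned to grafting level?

Diagnosis: Yes, grafting level accounts for them.

Comparisons of this kind can mislead when batches enter 2-propanol at different pH values. Silica grafted with acetic acid stays near pH 3 after three water washes, and at 13% grafting it then gives pores about ten times larger than it does at pH 8. An acidic batch can therefore look like a badly chosen grafting level.

Here all three batches leave water at pH 7. None is acidic, and there is no pH difference to confuse with the silane dose. The pattern is also the expected one at this pH, where 7% produces macrovoids, 17% produces sub-micrometer pores and 20% produces coarse structures.

Action: Compare the batches as usual, measuring pores from the center of each fiber to its edge so that a fine rim does not hide a coarse core. Some aligned water cavities are normal even in the 17% material. Report the differences as an effect of grafting at pH 7, and continue with the 17% batch without further treatment.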